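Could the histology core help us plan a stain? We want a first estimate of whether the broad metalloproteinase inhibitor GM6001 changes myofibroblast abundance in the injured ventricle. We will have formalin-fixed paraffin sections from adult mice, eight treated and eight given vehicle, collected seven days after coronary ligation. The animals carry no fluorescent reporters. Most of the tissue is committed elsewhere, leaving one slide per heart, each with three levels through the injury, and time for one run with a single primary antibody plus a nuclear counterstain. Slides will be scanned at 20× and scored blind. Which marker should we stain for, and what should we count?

Seven days after ligation, the infarct should contain abundant granulation tissue, with myofibroblasts near their peak. With one antibody and no reporter, you need a marker of their contractile state. Vimentin labels too many cell types, PDGFR alpha includes resting fibroblasts, and periostin is secreted into the matrix. Alpha smooth muscle actin is the natural candidate.

That antibody also labels vascular smooth muscle and some pericytes. However, vessel walls are usually recognisable at 20×, and the remaining pericytes should contribute little beside sheets of myofibroblasts. Formalin masks epitopes, but this one generally stains well in paraffin sections. Fixation also adds to the autofluorescence of dead muscle, which chromogenic detection avoids, while the routine peroxidase block handles blood and inflammatory cells. An anti-mouse secondary would detect the immunoglobulin soaked up by necrotic tissue, so the host species matters.

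Now consider GM6001 itself. It can reduce the shedding of surface proteins and the breakdown of matrix, making markers in those places accumulate without any extra cells. An intracellular actin largely escapes that problem. The drug may also alter leukocyte entry, so a percentage of all nuclei could shift while myofibroblast numbers stayed constant. Counting per unit area is less exposed to this, and counting cells depends less on their size than measuring stained area does.

Stain for alpha smooth muscle actin with a rabbit monoclonal, using DAB and a light haematoxylin counterstain. Count nucleated, positive, spindle-shaped or stellate cells outside vessel walls per square millimetre of injured tissue, sampling systematically across the infarct and its border. Pool the three levels into one value per heart, giving eight against eight. Fix the boundary and vessel rules before scoring, and use the arterioles on each slide as your positive control. I am confident this is the right first estimate, although infarcts vary enough that a small drug effect could go undetected with sixteen animals.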